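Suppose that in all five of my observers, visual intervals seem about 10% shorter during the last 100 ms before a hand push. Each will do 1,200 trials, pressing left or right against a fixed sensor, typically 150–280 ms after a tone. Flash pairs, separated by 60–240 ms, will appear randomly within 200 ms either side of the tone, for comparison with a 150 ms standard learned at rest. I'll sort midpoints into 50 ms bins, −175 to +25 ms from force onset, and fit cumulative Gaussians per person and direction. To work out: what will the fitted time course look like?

Let's imagine we get the wrong time course even though everyone learned the standard well. Working backwards, we reach the sorting of trials, which performance at rest can't check. Could variable reaction times have mixed different stages of preparation? To move the effect substantially, compression would have to follow the tone or stretch strongly with reaction time. But we've supposed it occupies the last 100 ms before the push, so aligning each trial to its own force onset is appropriate. We should mainly get softened edges, since the bins are 50 ms wide and many flash pairs straddle the window.

Next, let's draw where the trials land. The latest midpoint is about 200 ms after the tone, so only responses faster than 200 ms can supply midpoints after force onset. With 600 trials per direction and evenly spread midpoints and reaction times, we get roughly 75 trials in each early bin, 40 to 45 in a bin centred on −25 ms, and 15 at +25 ms. If both flashes must fit inside the presentation window, the late bins will be thinner still and lack long intervals. That makes the last fit fragile, but leaves useful coverage around −75 ms, where compression should already show.

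Now we work out the sign. If an interval looks 10% shorter, it must last 150/0.9, or about 167 ms, to match the standard.

So we expect the point of subjective equality to sit near 150 ms at −175 ms, perhaps start rising at −125 ms, and reach roughly 160 to 167 ms at −75 and −25 ms, similarly for both directions. Plotted as perceived duration, that is a dip of up to about 10%. Individual curves will be noisy, and the +25 ms point will be too poorly constrained to establish recovery.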